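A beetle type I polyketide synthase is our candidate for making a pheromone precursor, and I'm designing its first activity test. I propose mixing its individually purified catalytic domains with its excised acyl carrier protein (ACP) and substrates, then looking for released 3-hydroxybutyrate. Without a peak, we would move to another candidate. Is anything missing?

Include a parallel reaction with equally concentrated, phosphopantetheinylated *E. coli* ACP. The dismantled duck synthase ApPKS makes product with that carrier, but none detectable with its own loaded ACP. Your beetle enzyme could differ, but the same behavior would cost you a good candidate.

Check by mass spectrometry that both carriers load and the ketosynthase takes up its starter. Otherwise, try supplementing active acyltransferase or preloading the carriers first. Two blanks should send you to the intact synthase, with the ketosynthase fragment under suspicion. Retain beetle ACP if it yields product.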